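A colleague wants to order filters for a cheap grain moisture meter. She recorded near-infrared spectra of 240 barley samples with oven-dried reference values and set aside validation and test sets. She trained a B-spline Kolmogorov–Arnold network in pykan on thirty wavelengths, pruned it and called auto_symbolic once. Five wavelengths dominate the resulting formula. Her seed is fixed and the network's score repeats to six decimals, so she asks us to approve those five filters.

The order should wait, because only the network has been shown to repeat. Conversion picks a function for every edge and fits its constants, apparently magnifying rounding differences. The same seed can yield a useless formula next time, or one that weights the wavelengths differently.

She should run about ten seeds, then rerun at least three about six times each, including the worst and her favourite, in both shared and fresh processes. Each time, she should pass all calibration spectra through the pruned network just before converting, refit the constants jointly for about 200 steps without the sparsity penalty, and save the formula.

After confirming that the networks repeat, she should compare equation predictions e with network predictions n on validation samples. Fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))². Values below roughly 0.5 count as failures, although that cutoff is provisional and moisture accuracy needs checking too.

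I would shortlist wavelengths that matter throughout the faithful, accurate equations, and validate a model restricted to them before buying anything.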